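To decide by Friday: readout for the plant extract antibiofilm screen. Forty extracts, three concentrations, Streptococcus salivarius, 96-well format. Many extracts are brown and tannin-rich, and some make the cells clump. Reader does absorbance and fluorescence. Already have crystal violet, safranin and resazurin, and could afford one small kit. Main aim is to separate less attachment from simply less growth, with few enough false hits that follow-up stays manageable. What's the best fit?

I'd use resazurin on washed biofilms as the primary readout, with a matched growth measurement, and confirm hits with crystal violet. Tannins can deposit films that take up both crystal violet and safranin, whereas washing and reading fluorescence avoids much of the colour problem.

- Grow 200 µL cultures from about OD 0.02 in BHI or TSB with 1% sucrose, for 18 to 24 hours at 37 °C. Run triplicates with vehicle controls, chlorhexidine as a growth inhibitor, and cell-free blanks for every extract concentration.
- For growth, resuspend a parallel plate thoroughly and read OD600 against those blanks. Clumping makes OD unreliable, so also check the spent medium with narrow-range pH strips. Less acidification warns of inhibition.
- For attachment, wash twice gently with PBS and add about 20 µg/mL resazurin in fresh medium. Read at 560 nm excitation and 590 nm emission every 10 minutes for an hour or so, and use the early slope, since overreduction makes heavy biofilms read low.
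- Call a hit when attached signal falls by at least 50% while growth stays above about 80% of control, ideally at two concentrations, and repeat it on another day.

Resazurin's weakness is that metabolically suppressed cells look like fewer cells. Staining the same wells afterwards with 0.1% crystal violet helps catch this, provided the extract blanks stay low. Check the survivors by microscopy and by plate counts of dispersed attached and planktonic cells, and list strong clumpers separately, as aggregation can itself reduce attachment.

Before Friday, pilot your six brownest or most clumping extracts. Include some added to mature control biofilms just before washing, which reveals quenching or rapid metabolic inhibition. If that interference is substantial, spend the kit money on a fluorescent DNA assay for washed, lysed biofilms, checking spike recovery because tannins can affect that too. Otherwise, save it for follow-up, and retest hits after PVPP treatment to see whether tannins explain the activity.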